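Anyone sorting heart fibroblasts would naturally assume that a cell without its fluorescent activation reporter is not activated. Yet soon after a heart attack in mice, most cells containing the activation protein αSMA are still dark, probably because the reporter lags. The supposedly negative tube is full of activated cells.

People who deliver three or more plasmids together make a similar bet, that a cell expressing one expresses all. Many don't, for reasons nobody knows, so the average output per marked cell understates what the full set can do.

In both cases, coverage is taken on trust, and the exceptions blur the effect.

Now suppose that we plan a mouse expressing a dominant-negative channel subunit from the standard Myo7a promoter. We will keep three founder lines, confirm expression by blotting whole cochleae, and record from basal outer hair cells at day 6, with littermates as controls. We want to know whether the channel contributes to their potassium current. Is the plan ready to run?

Ask what vouches for the cells under the electrode. The promoter's name does, much as the heart reporter's did, and so does the blot, which, like a single plasmid marker, reports only that something is expressed. Inner hair cells alone could supply that band. Our recorded cells would keep their normal current, and we would wrongly dismiss the channel.

No analogy tells you which cells escape, so you have to know this one. The standard Myo7a promoter reproduces just the canonical isoform: strong in inner hair cells, weak in apical outer hair cells, essentially absent from basal ones. Their MYO7A probably starts elsewhere in the gene. Waiting can help in the heart, but this gradient persists at day 30, and extra founders are unlikely to help. Replace the promoter, for instance with CAG and a loxP-flanked stop cassette, activated by Gfi1-Cre. Tag the subunit, and before recording, count expressing inner and outer hair cells separately in each turn at day 6.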